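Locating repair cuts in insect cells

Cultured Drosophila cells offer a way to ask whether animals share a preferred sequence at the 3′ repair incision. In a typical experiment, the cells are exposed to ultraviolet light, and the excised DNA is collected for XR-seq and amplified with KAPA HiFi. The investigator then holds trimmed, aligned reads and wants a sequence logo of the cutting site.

The usual approach equates read ends with cuts, but some ends are false. KAPA HiFi can amplify fragments missing their 3′ adapter by mispriming where the insert resembles the adapter's beginning. Trimming those bases pulls the end toward the lesion and manufactures a downstream motif.

Instead, tabulate by length how often the adapter's first three bases immediately follow reads in the genome, respecting strand. Divide by the product of their background frequencies. If enrichment appears, chiefly in short reads, exclude all matching reads, whatever their length, and matching background sites before drawing the logo.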